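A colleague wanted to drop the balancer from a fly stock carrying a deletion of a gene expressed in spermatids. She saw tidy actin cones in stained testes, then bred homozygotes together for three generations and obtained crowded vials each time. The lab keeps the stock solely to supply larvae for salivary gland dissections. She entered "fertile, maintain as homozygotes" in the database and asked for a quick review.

Her entry is sound. Offspring and tidy cones can conceal many failed cysts, so electron microscopy would be needed if she were claiming normal spermatid individualization. This stock only has to produce larvae, however, and she has measured that directly over successive generations. Any cysts that might be failing evidently leave enough sperm for the job. She can drop the balancer, transfer the homozygotes on the usual schedule, and keep the database wording as it stands.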